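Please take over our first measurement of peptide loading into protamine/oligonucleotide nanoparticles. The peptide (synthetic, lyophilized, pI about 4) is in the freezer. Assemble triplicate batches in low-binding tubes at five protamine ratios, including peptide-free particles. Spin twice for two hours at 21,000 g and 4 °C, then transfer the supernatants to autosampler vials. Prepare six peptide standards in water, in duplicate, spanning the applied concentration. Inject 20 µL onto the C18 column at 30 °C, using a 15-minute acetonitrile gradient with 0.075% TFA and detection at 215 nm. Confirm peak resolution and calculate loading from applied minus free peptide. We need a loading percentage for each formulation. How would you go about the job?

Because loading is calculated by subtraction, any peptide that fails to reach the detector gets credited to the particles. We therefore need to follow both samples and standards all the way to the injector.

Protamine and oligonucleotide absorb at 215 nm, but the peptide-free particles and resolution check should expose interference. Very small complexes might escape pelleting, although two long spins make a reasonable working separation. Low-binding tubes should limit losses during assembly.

At the injector, though, our standards hold peptide alone, while our supernatants also hold leftover protamine that varies with formulation. Do both deliver the same fraction of their peptide to the detector? Nothing in the plan checks this, and we cannot settle it by argument.

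What has been observed in experiments with such mixtures is that acidic peptide can partly remain in the HPLC when protamine is scarce, then appear in the next injection. Extra protamine helps where more acetonitrile may not. The evidence is thin and the mechanism uncertain, but we would risk a shallow calibration, understated loading and a false trend across ratios.

I would spike all standards and separated supernatants identically, starting at 75 µg/mL added protamine and watching for turbidity. Before the series, we would compare the highest standard with and without the spike, following each with a protamine-only blank, and proceed when carry-over from the spiked standard is negligible.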